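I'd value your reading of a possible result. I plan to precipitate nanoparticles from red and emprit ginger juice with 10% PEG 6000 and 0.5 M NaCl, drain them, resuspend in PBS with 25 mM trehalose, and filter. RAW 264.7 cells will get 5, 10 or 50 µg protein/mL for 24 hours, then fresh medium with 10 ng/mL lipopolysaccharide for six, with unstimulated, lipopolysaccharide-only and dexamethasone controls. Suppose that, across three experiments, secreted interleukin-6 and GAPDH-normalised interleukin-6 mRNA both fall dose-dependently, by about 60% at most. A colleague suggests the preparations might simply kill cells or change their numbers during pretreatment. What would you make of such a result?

I start with what cell loss would do to each measurement. Having 60% fewer macrophages could explain the secreted interleukin-6, but it would reduce GAPDH and interleukin-6 transcripts together, leaving their ratio roughly unchanged. Here the ratio falls as well. To explain that, the preparations would have to leave the remaining cells substantially sick, or raise GAPDH about 2.5-fold while separately reducing secretion by a matching amount. Some toxicity is possible at the top dose, but I find it an unlikely main explanation, particularly if RNA yields and raw GAPDH Ct values are similar.

I then wonder what else comes down with the particles. Residual PEG and trehalose should be well diluted after draining and dosing, and are removed before stimulation, so I give them little weight. Bacterial material matters more. Rhizomes carry bacteria, PEG can collect their vesicles, and filtration does not remove endotoxin. Roughly a nanogram per millilitre over 24 hours can make macrophages less responsive to a later challenge, and that is plausible in a preparation dosed at 50 µg protein/mL. Such tolerance would still be a real reduction in responsiveness, but it would change which ingredient deserves the credit.

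I would read the result as a real, dose-dependent dampening of the lipopolysaccharide-induced interleukin-6 response per cell, evident at the mRNA level, which altered cell numbers alone cannot explain. A parallel viability count would address your colleague's remaining concern. Before attributing the effect specifically to ginger nanoparticles, I would measure endotoxin with a spike-recovery control and test medium collected during pretreatment for TNF. Negligible endotoxin and no early TNF response would argue strongly against tolerance.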